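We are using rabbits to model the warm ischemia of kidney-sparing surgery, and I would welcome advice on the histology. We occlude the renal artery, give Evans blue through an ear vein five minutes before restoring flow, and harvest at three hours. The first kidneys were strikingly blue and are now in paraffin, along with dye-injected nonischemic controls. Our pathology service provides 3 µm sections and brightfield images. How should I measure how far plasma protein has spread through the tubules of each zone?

Ask the service for albumin immunohistochemistry and make it your main measurement. Even when a kidney is intensely blue, its leaked dye may not show in thin paraffin sections, with or without counterstain. The visible blue is chiefly blood inside vessels, so tracing it could badly understate the spread. This rests on limited qualitative evidence from rats, and the last step checks it in your rabbits.

1. Keep the injection schedule. Weigh, halve and photograph each new kidney, and express its weight as a percentage of body weight. Diffuse blue parenchyma records gross leak.
2. Choose an antibody validated against rabbit albumin and raised in another species. An anti-rabbit secondary would bind your animals' own immunoglobulin, which also leaks. Avoid albumin-containing blockers that cross-react with your primary.
3. Dewax, retrieve antigen and quench endogenous peroxidase. Incubate with primary overnight at 4 °C, trying dilutions around 1:1000 or the supplier's recommendation. Start the matching peroxidase secondary at 1:400 for 50 minutes, followed by five minutes of DAB and one of hematoxylin.
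4. Settle on conditions that leave control kidneys lightly stained, with signal restricted to vessels and fine tubular droplets.
5. Run ischemic sections without primary and with DAB alone. These expose color generated by hemoglobin in red cells and casts.
6. Report the percentage of tubules with luminal or diffuse cytoplasmic brown in cortex, corticomedullary boundary and medulla. Disregard vessels and fine reabsorption droplets. This locates albumin without establishing its route or arrival time.
7. Read blood entry on an adjacent unstained slide. Blue erythrocytes indicate entry after release, and undyed ones indicate earlier blood. Packed, distended blue vessels suggest trapping, whereas undyed capillaries suggest that flow never returned.
8. Confirm that the immunostain agrees with organ color and weight gain, then find the same tubules on both slides. Specific brown staining in tubules that lack blue shows that the dye misses leak in your material too.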